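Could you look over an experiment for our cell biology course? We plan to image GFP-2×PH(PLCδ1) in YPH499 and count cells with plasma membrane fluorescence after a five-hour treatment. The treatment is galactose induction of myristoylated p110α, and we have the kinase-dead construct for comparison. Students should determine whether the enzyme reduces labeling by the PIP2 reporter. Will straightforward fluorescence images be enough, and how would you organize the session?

Yes, ordinary imaging will do. This reporter can mislead when you ask whether an added compound displaces it. Neomycin, for instance, leaves it on the membrane of normal cells and reduces labeling only where PIP2 has been partly depleted. Your treatment, however, is an enzyme that consumes the lipid. Myristoylated p110α converts enough PIP2 to PIP3 to lower labeling on its own, so the direct comparison answers your question.

1. Grow the active and kinase-dead strains, each carrying the reporter, in selective raffinose medium. Start several independent cultures of each, and have them in exponential growth on the morning of the class.

2. Add galactose to 2% five hours before imaging. Stagger the additions if students will be queuing for the microscope, so that every sample gets the same induction time.

3. Choose the exposure using the kinase-dead strain, which should show clear outlines. Avoid saturating the camera, and keep those settings for all slides.

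4. Have students pick fields in transmitted light and focus through the middle of the cells before switching to fluorescence. That keeps them from selecting the cells that look most convincing.

5. Code the images and agree on what counts as a labeled membrane. Leave out visibly lysed cells and those with no reporter signal, applying the same rules to both strains.

6. For each culture, divide the number of membrane-labeled cells by the number scored and multiply by 100. Compare the strains using cultures as the replicates.

Expect a lower percentage with the active enzyme. If the strains look alike in your rehearsal, check the plasmids and make sure that no glucose was carried into the induction medium, since it represses the promoter.

You need no added drug or further manipulation of PIP2. Run the class with the two strains you already have.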